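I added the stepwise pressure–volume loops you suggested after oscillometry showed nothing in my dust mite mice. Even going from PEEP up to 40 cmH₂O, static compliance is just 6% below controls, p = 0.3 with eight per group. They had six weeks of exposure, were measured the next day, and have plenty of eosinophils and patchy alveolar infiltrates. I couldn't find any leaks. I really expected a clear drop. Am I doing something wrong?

Probably not. The loops I suggested are insensitive in this model, and I should have specified full-range loops from degassed lungs. Compliance measured that way can be about a third lower even when oscillometry and partial loops look nearly normal. Both loops reach 40 cmH₂O, so the difference is probably the starting point: inflamed lungs may already hold less air at PEEP, hiding the loss, whereas degassing starts every lung near zero.

Pilot this in a few mice per group, especially if yours aren't BALB/c females. Keep the 24-hour interval and run it last, with protocol approval, because it's terminal. Under deep anesthesia, ventilate with pure oxygen for about five minutes, then occlude for five so the gas is absorbed. Inflate slowly to 40 cmH₂O, taking the delivered volume as total lung capacity, and deflate to −10. Calculate compliance over the same linear part of each deflation limb, around 3 to 7 cmH₂O, and check for leaks and incomplete degassing. A drop may reflect fluid in the airspaces, so it doesn't prove remodeling.

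Before using more mice, look at your existing loops for greater hysteresis or a shift in the lower inflation limb, which can hint at closure that deflation compliance misses. Treat that as exploratory. If your controls cluster tightly around the usual values for their strain and size, with good model fits, your technique is probably sound.

If you also want airway hyperresponsiveness, run an approved methacholine challenge in separate mice at a PEEP of 3 cmH₂O. Eight per group is often enough. After two deep inflations and a baseline, nebulize saline followed by 3.125, 6.25, 12.5, 25 and 50 mg/mL for about ten seconds each, following resistance, Rn, G and H for three minutes per dose without deep inflations. If neither group responds, check the nebulizer and make fresh solution. If both respond equally, consider strain, since C57BL/6 mice generally develop less hyperresponsiveness than BALB/c.

For now, report that oscillometry and partial loops detected no difference, without calling compliance normal. PAS and trichrome staining of any saved tissue will show whether mucus and airway remodeling developed.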